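A solid that is only meant to hold a sample can also collect reagents, because many weak contacts over a large area amount to a firm grip.

Molecular tweezers, synthetic compounds that block protein interactions, can stick to the beads used to test them. Working inhibitors then seem inactive, possibly because too little remains dissolved. Incubating each compound with beads that carry no bait protein exposes the sticking.

The growth factor FGF1 can likewise cling, for unknown reasons, to beads carrying its receptor. Everything is released and measured together, so even a defective receptor appears to bind well. In both assays, the support's behaviour is mistaken for biology.

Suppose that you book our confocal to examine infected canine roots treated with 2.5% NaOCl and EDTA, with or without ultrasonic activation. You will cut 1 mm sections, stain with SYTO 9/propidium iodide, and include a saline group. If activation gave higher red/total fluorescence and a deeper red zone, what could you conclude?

Dentin is your support and the dyes are your dissolved reagents. As with FGF1, whatever the support retains joins the signal. Activation might therefore appear to kill more simply by altering more dentin. Unlike beads, this support is changed by the treatment, so one blank cannot serve every group, and saline roots will not reveal the background.

You could not yet claim better disinfection. After NaOCl, especially combined with EDTA, sterile dentin can fluoresce red in a band that fades with depth, probably because eroded matrix retains dye. Not every laboratory reports this, and its size must be measured.

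Keep NaOCl out of specimen preparation, and bring us uninfected roots given each full treatment, including activation. Use identical settings, depths and root levels. At high magnification, exclude diffuse staining and rings around tubules, and confirm that these blanks score almost no killing. Otherwise, report the fluorescence as confounded and use culture.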